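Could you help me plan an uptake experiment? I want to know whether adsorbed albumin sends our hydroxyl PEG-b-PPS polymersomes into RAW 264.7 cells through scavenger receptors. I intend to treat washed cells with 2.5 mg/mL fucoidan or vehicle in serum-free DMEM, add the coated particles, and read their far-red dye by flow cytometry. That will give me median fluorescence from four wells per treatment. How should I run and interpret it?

Add bare polymersomes, also with fucoidan and with vehicle. Under your conditions, fucoidan increases bare-particle uptake, so you cannot treat it purely as a blocker.

Run the four groups together at 37 °C, with 30 minutes of pretreatment and 2 hours with particles. Subtract cell-only background from each median, and check viability and surface SR-A1.

For albumin on a hydroxyl surface, expect bare uptake to rise and coated uptake to fall. That reversal supports a coating-dependent, fucoidan-sensitive route. If coated uptake instead holds steady or climbs alongside the bare rise, receptor involvement is unresolved.

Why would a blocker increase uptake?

The cause is unknown. Receptors might cluster, or fucoidan or a contaminant might stimulate endocytosis generally. Surface SR-A1 does not detectably change. A similar boost to coated particles could conceal blockade, but that has not been shown.

Keep your dose, since tenfold and hundredfold dilutions lose the inhibition in this system. Go ahead with all four groups, and try knockdown or a blocking antibody before naming SR-A1.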